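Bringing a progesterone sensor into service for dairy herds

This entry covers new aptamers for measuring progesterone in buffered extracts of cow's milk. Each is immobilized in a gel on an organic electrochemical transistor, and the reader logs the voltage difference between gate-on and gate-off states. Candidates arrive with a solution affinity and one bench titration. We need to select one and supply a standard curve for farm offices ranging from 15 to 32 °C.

1. Prepare three matched gels per candidate and nonspecific DNA controls. Include apparent nonresponders, because an aptamer that is already folded can bind silently. Progesterone's neutrality is no obstacle in itself, since refolding can change capacitance.
2. Test at controlled gel temperatures of 15, 21, 25, 32 and 35 °C. One bench curve is insufficient because temperature can erase or invert the signal, probably by changing the unbound fold.
3. Stabilize a blank at each temperature, then add ascending standards for 15 minutes each. Subtract the blank amplitude to obtain R, retaining its sign so that reversals show.
4. Fit responses clearly above the controls to R = Rmax·c/(KD + c), where c is free progesterone, to obtain each temperature's polarity and apparent KD.
5. Test more closely around nulls, and check them by calorimetry, which can reveal continued binding.
6. Select a strong responder whose sign holds across the farm range, or thermostat away from the null.

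This behavior is known from just two cortisol aptamers, so these runs must establish whether it affects progesterone.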